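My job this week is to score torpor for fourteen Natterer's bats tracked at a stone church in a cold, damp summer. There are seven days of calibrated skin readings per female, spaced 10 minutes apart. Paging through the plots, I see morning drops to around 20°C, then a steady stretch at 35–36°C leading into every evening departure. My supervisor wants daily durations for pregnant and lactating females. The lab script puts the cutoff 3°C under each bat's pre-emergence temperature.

I should run the lab script as it stands, with the pre-emergence temperature as the reference.

The cold summer did make me consider whether that reference could be too low. This happens when bats remain chilled for days or fly off before their skin registers as warm. The cutoff follows the reference down, and torpor goes uncounted, often unevenly among reproductive classes. With such traces I would use each bat's 80th percentile less 3°C, after making sure the percentile was itself warm.

Here, though, every departure follows a steady stretch at 35–36°C. That is just the warm reference the script assumes, and it puts the cutoffs at 32–33°C, far above the morning lows. I have no reason to replace it.

I will count bouts of at least two consecutive readings under the cutoff and total them from final return to next emergence, leaving out days that lack more than an hour of data. Then I can compare the two classes, stating in the methods that torpor was defined from skin temperature with a 3°C margin.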